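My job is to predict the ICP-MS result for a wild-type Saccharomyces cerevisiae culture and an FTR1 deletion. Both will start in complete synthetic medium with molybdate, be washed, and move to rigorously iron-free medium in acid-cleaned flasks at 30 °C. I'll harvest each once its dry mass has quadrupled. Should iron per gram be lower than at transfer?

I'm being asked to predict a fall in something cells normally defend, which is often a bad bet. In nutrient-sufficient medium, an FTR1 deletion can keep ordinary iron levels, possibly through buffering, and show only raised molybdenum. Expecting low iron there could leave me thinking the mutation did nothing.

To maintain a concentration while growing, though, a cell must get more of the element from somewhere. These cultures will have no external iron. They can draw on vacuolar stores, but that merely moves atoms within the cell, and a whole-cell digest counts them wherever they are. The starting iron will be spread through four times the mass.

So the straightforward prediction holds. I'll expect each strain to have about a quarter of its starting iron per gram, and measure iron at transfer and harvest as planned.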